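How can a sensible rule delete correct information? To restrict gene function labels to plants, one might remove every term marked non-plant, with everything beneath it. But "epidermis development" was framed around animals, while a term beneath it describes real root genes. A definition built on familiar members excludes unfamiliar ones wholesale.

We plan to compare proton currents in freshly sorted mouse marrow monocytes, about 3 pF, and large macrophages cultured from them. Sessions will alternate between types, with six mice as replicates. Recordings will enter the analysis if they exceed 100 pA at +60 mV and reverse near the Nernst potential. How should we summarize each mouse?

Any summary inherits the entry rule, so match that first.

| Function labels | Recordings |
|---|---|
| Definition framed around animals | Criteria framed around large currents |
| Valid plant terms deleted | Small genuine currents possibly excluded |
| Plants seem to lack a process | Monocytes seem rarely positive, with an inflated mean |

The labels can be reviewed afterward, but a leak-dominated tail cannot be rescued by review, so the recording itself must change.

Similarly sized monocytic suppressor cells from mouse tumors often give under 100 pA, defeating tail measurements, and seem to withstand long steps poorly. For marrow monocytes this is only a suspicion. Pilot two-second ramps from −60 to +150 mV, subtracting each sweep's leak line from −60 to −30 mV and reading near +145 mV. Test for reversible suppression by acidic bath, then block by 200 µM ClGBI. If cells confirmed this way fail your entry rule, replace it with these tests for both types. Then summarize each mouse by its positive fraction and median current density.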